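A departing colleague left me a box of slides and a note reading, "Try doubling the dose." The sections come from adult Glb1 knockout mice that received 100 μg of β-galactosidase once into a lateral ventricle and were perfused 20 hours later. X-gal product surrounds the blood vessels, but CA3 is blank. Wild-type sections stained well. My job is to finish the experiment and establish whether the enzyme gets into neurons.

Before using more enzyme, I need to give it more time. Cerebrospinal fluid moves quickly, but detectable activity in hippocampal neurons takes around two days to develop. Blue vessels beside a blank CA3 at 20 hours therefore tell me little about whether the dose was sufficient.

I will stay at 100 μg and perfuse the next cohort at 48 hours. That estimate has only slender support, so I will check it with a few animals at 72 hours. Meanwhile, I am labeling the old slides "too early to assess neuronal uptake."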